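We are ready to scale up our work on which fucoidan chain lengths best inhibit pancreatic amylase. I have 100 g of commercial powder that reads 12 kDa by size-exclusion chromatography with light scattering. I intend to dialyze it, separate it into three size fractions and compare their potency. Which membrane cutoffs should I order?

Hold the order until you have confirmed fucose and sulfate in this lot. Powder containing no fucoidan can still read 12 kDa, and dialysis cannot recover an absent polymer.

Send untreated powder for sugar analysis after acid hydrolysis, infrared spectroscopy, and carbon and sulfur analysis. Require fucose as a major component per gram, a sulfate band at 1210–1260 cm⁻¹, and sulfur consistent with that band. If they agree, choose cutoffs from the size distribution. If fucose or sulfate is lacking, buy different material and check that too.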